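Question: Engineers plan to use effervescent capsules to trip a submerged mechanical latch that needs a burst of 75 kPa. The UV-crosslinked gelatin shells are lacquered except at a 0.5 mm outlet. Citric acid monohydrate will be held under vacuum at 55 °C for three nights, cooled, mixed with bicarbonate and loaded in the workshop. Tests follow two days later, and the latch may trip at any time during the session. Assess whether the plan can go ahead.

Model answer: Heat damage to the bicarbonate or shells can be dismissed, since only the acid is warmed and it is cooled before use. The real weakness is that the output is fixed by the breaking point of a component that stays wet while the driving force develops. That breaking point probably falls with time in the water. A treatment that merely slows the drive can then reduce the output, even though the total gas available is undiminished.

In this device the component is the gelatin outlet, and the treatment is the vacuum drying. The lacquer keeps most of the bath out, so the acid's water of crystallization makes a real contribution to the reaction. Removing it sacrifices about 60% of a burst that would otherwise be near 120 kPa. The latch would be expected to stay shut, and the engineers might abandon a workable actuator. Nor does dried acid prevent deterioration when capsules are filled in uncontrolled workshop air.

The plan needs revising so that the air is dried and the acid is left alone. For size 000, they should use about 420 mg of powder, with bicarbonate and undried monohydrate at 1.2 to 1 by mass. Mixing, filling and sealing with UV-curing glue should take place at 15–19% relative humidity. The capsules then go into foil pouches, closed in that air and heat-sealed, to be kept at room temperature without desiccant. Before fitting the latch, they should record pressure traces from at least five fresh and five stored capsules, and confirm that both groups clear 75 kPa.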